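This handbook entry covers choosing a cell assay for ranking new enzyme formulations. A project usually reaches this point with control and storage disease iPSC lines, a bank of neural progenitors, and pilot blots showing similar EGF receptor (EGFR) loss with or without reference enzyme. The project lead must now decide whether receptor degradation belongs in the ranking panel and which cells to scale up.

1. Differentiate neurons before rejecting the endpoint, because progenitors can lack a defect that appears later.
2. Measure the coxsackievirus and adenovirus receptor (CAR) as well as EGFR. This choice matters most. CAR uses lipid rafts, and its degradation can fail and recover with enzyme while EGFR stays normal. EGFR alone could make every formulation look useless.
3. Include control, untreated patient and reference-treated patient neurons, since ranking requires a correctable gap.
4. Give separate wells EGF or recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C. Transfer to ligand-free medium at 37°C to synchronize entry.
5. Collect EGFR samples at 0, 0.5, 4 and 24 hours, and CAR samples at 0, 0.5 and 2 hours. Optimize in control neurons, because these are progenitor settings.
6. Compute 100 × (receptor/actin) ÷ (starting receptor/actin) for each receptor, since averaging them would dilute a selective defect.
7. Rank formulations on whichever receptor shows reproducible impairment and rescue. Confirm this in your own lines first, because the pattern is not established across patients or diseases.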